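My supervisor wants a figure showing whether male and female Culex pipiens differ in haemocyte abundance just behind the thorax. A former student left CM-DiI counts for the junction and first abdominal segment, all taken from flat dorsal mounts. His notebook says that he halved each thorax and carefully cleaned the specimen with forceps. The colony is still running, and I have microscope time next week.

Numbers like his are produced by injecting dye, opening the insect and scoring whichever spots stand out from the background. Here, the opening itself changes that background. Halving and cleaning a thorax ruptures flight muscle, which then stains with CM-DiI and makes neighbouring haemocytes hard to distinguish. More thorough forceps work would only injure more fibres. I cannot assume that both sexes lost equal numbers from view, so I will not plot these values.

Next week I need whole animals under the objective. I will label new adults, immobilise them by cooling and hold them dorsal surface up, keeping the wings out of the way and the thorax free of pressure. Then I can promptly score cells through the cuticle between fixed landmarks.

For a subset of each sex, I will follow that with his dissection, subtract the second count from the first and note any newly stained fibres. I also need to see whether the cuticle is equally easy to look through in males and females. The legend should acknowledge that pigment and depth can still hide cells.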